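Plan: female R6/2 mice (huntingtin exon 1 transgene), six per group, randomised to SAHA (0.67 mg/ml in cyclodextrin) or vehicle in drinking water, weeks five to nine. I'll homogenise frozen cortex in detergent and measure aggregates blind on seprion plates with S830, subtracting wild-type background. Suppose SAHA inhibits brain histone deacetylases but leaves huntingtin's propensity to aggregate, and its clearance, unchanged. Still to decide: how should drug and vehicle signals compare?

The seprion ligand captures aggregated protein from the homogenate, and S830 detects the mutant huntingtin in that material. After subtracting wild-type background, the signal reflects aggregate load, provided I load equal amounts of tissue and stay within the assay's working range. Both groups should be well above background, because R6/2 cortex has abundant aggregates by nine weeks.

That load depends on how much exon 1 protein is made, how readily it aggregates and how quickly it is removed. The last two are unchanged by assumption, and inhibiting deacetylases does not itself dissolve aggregates. The mice could even improve in behaviour or gene expression while carrying the same load.

This leaves production. SAHA acts on transcription, so could it change expression of the transgene? It would need to cause a substantial, sustained shift to show through the variation among six mice per group. Deacetylase inhibitors can strongly reactivate silenced transgenes, but this one is already active throughout the brain under the human huntingtin promoter. These drugs also leave most active genes little changed, and SAHA's brain exposure is modest. A shift is possible, and transgene mRNA would be the thing to measure if the groups did separate, but I have no particular reason to predict one.

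Randomisation should spread differences in repeat length and starting aggregate load across the groups, and all the mice share the same sex, age and vehicle. The drug and vehicle samples will also go through the same extraction and blind measurement.

I expect the SAHA and vehicle signals to be about the same, with both clearly above wild type and a drug-to-vehicle ratio near 1, within animal-to-animal scatter.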